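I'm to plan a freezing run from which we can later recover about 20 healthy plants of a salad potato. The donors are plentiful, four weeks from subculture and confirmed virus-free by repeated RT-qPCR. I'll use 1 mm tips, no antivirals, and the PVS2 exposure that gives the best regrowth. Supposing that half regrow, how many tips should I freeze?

I am choosing a condition by survival while wanting plants that are also healthy. Those aims can conflict when a treatment must kill diseased cells, since whatever protects the tissue probably protects them too. That is the likely reason why removing Potato virus S by freezing alone takes an exposure long enough to leave only 3–5% regrowth.

But that conflict needs infected cells in the tip, and these donors have none. The freeze only has to store them, so every plant recovered counts toward my target.

I'll keep the exposure at the regrowth optimum and size the batch from regrowth alone. Forty tips would give 20 plants on average, so I'll freeze 60 to cover ordinary variation, and score recovery by counting organized shoots.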